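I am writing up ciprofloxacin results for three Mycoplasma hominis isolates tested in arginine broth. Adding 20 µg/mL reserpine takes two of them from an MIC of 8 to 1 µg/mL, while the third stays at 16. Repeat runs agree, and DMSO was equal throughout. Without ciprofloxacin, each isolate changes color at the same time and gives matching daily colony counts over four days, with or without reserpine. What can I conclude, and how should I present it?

You can read these MICs in the standard way. The comparison becomes misleading when reserpine alone holds back growth, since a late color change then passes for antibiotic activity. That is a concern at 20 µg/mL in M. hyopneumoniae, where 5 µg/mL is the better starting dose. Your antibiotic-free cultures match in both timing and viable counts, so there is no reason to lower the concentration or redo the plates.

Tabulate the two MICs for each isolate and divide the untreated value by the reserpine value. The first two give eightfold reductions, above the conventional fourfold threshold. Describe them as showing evidence of reserpine-sensitive efflux. The third gives a ratio of one, so report that no shift was detected. It could still have a pump that reserpine blocks poorly.

State the reserpine and DMSO concentrations, and put the growth controls beside the table. Avoid naming a transporter, because this inhibitor affects several families. If you have gyrase and topoisomerase IV sequences, include them, since target changes and efflux can occur together.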